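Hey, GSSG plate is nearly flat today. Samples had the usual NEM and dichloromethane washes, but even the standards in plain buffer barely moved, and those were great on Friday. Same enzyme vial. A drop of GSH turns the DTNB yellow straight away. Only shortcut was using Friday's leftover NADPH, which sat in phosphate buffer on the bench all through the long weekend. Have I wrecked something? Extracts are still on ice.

It's almost certainly the NADPH, which degrades at room temperature, especially in phosphate. Your extracts should be fine on ice today, and the GSH test shows the DTNB works.

1. Make fresh NADPH from powder. A 0.1 mM dilution should read about 0.62 at 340 nm in a 1 cm cuvette.
2. Run just a blank and a top standard in fresh reaction mix. If the rate is back, rerun the samples.
3. If it's still flat, try a fresh enzyme dilution and fresh GSSG standard, then another enzyme vial. Freeze the extracts at −80°C if that will run past today.

In future, make NADPH on the day, or freeze single-use aliquots in Tris at pH 8 to 9.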